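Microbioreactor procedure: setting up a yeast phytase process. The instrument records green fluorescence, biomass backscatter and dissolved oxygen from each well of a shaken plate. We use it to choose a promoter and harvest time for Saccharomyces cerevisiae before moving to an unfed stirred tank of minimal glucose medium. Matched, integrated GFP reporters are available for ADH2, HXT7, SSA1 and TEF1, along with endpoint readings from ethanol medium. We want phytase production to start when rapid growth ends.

1. Set the ethanol readings aside. Yeast that has run out of glucose is in a different state from yeast cultivated on ethanol, and those readings can overstate ADH2 by a factor of about thirty.
2. Fill the wells with buffered tank medium and run the whole batch without feeding, so that the cells undergo the real transition. Include the nonfluorescent parent to measure background.
3. Assay glucose and ethanol from spare wells roughly four-hourly around depletion, since strain and inoculum move its timing.
4. Subtract medium blanks, divide fluorescence by biomass and subtract the parent's value at each time. Otherwise, growth could pass for induction.
5. Shortlist reporters that are weak early and strong during production. Start from SSA1 for a two-day run and HXT7 for a one-day run, because these match their approximate peaks. Stable GFP accumulates, so a late maximum does not establish ongoing transcription.
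6. Express phytase from the top two and measure growth and activity, including in early samples. SSA1 can leak under stress, and the case for it comes from scant reporter data.
7. Repeat the selection if the process moves to rich medium or ethanol feeding, where ADH2 may perform well.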